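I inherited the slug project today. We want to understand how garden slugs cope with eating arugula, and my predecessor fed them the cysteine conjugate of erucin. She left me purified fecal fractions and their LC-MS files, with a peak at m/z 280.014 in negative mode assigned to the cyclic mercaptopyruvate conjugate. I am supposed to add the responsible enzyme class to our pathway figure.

My first thought is an aminotransferase, since the cysteine nitrogen is gone. But when did it go? Every file here comes from purified material. With sulforaphane, a 4-amino analogue keeps that nitrogen and turns into the hydroxy compound spontaneously during cleanup. That is known from just one beetle species, so I need to check slugs myself.

Fresh feces come first. I will inject crude extract beside a lettuce-fed control and look 0.984 Da lower, at 279.030, for an earlier peak. Its absence from the old fractions would prove nothing. Rerunning after each cleanup step should show whether it drains into 280.014.

Next I need conjugate made from [¹³C₃,¹⁵N]cysteine. The amino form should rise by four and the hydroxy form by three, so I must separate two nominal 283 peaks chromatographically.

If ¹⁵N stays, I will favor an enzyme that oxidizes the amino group, then test tissue extracts for oxygen and keto acid dependence. If fresh samples and short incubations show no amino form and turnover needs keto acid, I return to aminotransferases. Until then, the arrow stays unlabeled.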